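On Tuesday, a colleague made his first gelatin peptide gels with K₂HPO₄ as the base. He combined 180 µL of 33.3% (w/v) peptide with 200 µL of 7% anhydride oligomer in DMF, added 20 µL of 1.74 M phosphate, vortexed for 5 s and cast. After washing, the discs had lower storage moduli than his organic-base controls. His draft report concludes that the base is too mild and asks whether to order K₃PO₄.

These discs cannot support that conclusion, because the phosphate entered a tube that already held cross-linker. Concentrated K₂HPO₄ throws a white precipitate from peptide solution, and five seconds is too short to rely on it dissolving. The gel probably began setting around unevenly distributed material, which would lower its modulus.

He should repeat the work with identical amounts in a different order. The 20 µL of phosphate goes into the 180 µL of peptide, followed by thorough mixing for a minimum of 30 s. Initial whiteness is expected and is no reason to reduce the base. Once the liquid is entirely clear, he can add the 200 µL of oligomer, start the clock, vortex for 5 s and cast at once. He should also allow for gelation being about threefold slower.

The case against adding phosphate last rests on the mechanism and has not been tested directly, so the repeat should include fresh controls, compared by swollen modulus, water content and salt-corrected dry mass. He should skip the K₃PO₄, which tends to give weaker gels even when premixed.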